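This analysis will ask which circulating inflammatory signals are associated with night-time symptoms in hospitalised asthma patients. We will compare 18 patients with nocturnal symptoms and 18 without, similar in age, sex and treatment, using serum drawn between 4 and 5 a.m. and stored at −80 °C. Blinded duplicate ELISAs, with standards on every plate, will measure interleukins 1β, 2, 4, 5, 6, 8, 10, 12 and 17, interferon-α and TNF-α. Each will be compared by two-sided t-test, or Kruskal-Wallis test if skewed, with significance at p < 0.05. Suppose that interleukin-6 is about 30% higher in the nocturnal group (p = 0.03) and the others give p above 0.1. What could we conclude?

Each test at p < 0.05 carries a 5% false-positive risk when no difference exists. Across eleven independent tests, the chance of at least one such result is about 43%, and correlation among cytokines would reduce that only partly. A lone p of 0.03 is therefore unsurprising by chance. Interleukin-6 was not nominated beforehand, and it misses the Bonferroni threshold of 0.0045, with an adjusted p of 0.33.

We could not conclude that any cytokine is associated with nocturnal symptoms, although groups of 18 cannot exclude moderate differences. We will report all eleven with confidence intervals and adjusted p-values, treating interleukin-6 as a lead to test as the prespecified outcome in new patients.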